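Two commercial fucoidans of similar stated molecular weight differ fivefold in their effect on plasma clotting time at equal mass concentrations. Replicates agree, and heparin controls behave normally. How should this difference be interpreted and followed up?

The difference is probably real and most likely reflects sulfation. Similar molecular weight does not make fucoidans equivalent, since sulfate content and position, branching and purity vary with species and extraction. The weaker powder could even be mostly something else. I'd follow up in this order:

1. Run full aPTT and thrombin time curves in one plasma pool, comparing concentrations that double clotting time. Nonlinear responses can exaggerate a modest potency difference.
2. Measure moisture, sulfate, fucose, uronic acid, glucose and mannitol per gram of powder, then replot against sulfate and fucose. Converging curves suggest that charge or purity explains the gap.
3. Once both are confirmed as fucoidan, compare size distributions by SEC, ideally with light scattering, because long chains can dominate activity.
4. If those match, compare structures by NMR and test thrombin inhibition with antithrombin and heparin cofactor II separately.

Meanwhile, report potency by product and lot against your heparin standard, describing either as a mixture if other components dominate.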